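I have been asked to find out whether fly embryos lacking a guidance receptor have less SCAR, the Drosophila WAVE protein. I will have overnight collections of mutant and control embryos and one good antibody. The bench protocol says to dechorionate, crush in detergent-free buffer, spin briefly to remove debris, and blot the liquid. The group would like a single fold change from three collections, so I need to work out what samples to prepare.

The fold change is supposed to describe whole embryos, but this protocol measures only what stays suspended. In detergent-free C. elegans homogenates, the related protein WVE-1 pellets heavily at just 1,000 rpm, and genotype changes the share enough to mimic a loss of about half. That has not been established for fly SCAR, but keeping the pellet costs me almost nothing.

My most important tube is therefore an aliquot taken before the spin and boiled in SDS sample buffer. I will spin the remainder, collect the supernatant, and bring the pellet up to that same volume. Equal volumes of all three will be probed for SCAR and a soluble control, and pellet plus supernatant should add up to the equivalent input.

For each genotype I will calculate p = pellet/(pellet + supernatant). If p is negligible or equal in both at our settings, cleared lysate will do for later comparisons of these lines. If it differs, I will stay with uncleared samples. For these three collections, I will hand over the fold change from the normalized uncleared lanes.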